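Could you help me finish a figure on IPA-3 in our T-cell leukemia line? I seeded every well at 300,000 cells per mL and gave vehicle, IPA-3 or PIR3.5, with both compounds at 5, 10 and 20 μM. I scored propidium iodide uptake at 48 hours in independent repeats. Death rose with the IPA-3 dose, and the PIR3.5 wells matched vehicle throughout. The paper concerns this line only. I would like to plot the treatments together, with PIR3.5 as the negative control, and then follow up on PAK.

Your planned comparison is sound. PIR3.5 becomes misleading when it is toxic in its own right, as in HL-60, where it can kill far more cells than IPA-3. That is why it needs checking in each line. Yours matched vehicle in the very cells, doses, density and duration you are reporting, so go ahead.

1. Plot percent dead cells against dose for both compounds, showing vehicle and the individual repeats. State the seeding density in the legend, since density can affect how much IPA-3 each cell accumulates.

2. Compare IPA-3 with vehicle and with PIR3.5 at each dose, treating the independent experiment as the unit of replication. Give the differences with confidence intervals. With one line at one density, nominal concentration is a suitable horizontal axis.

3. Write that IPA-3 killed the cells while its PAK-inactive isomer did not. This argues against redox toxicity common to both molecules. Like any inactive analog, it cannot prove specificity alone.

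4. For the follow-up, collect lysates two hours after dosing, before cell death lowers total PAK. Blot phospho-PAK2 Ser141 and phospho-cofilin Ser3, and divide each by its total protein. See whether phosphorylation falls over the doses at which death rises. Agreement gives indirect support.

5. Try an unrelated PAK inhibitor or genetic depletion under the same culture conditions. Assess depletion by the phospho-PAK that remains, because most of the protein can disappear while most of the active form persists. If this second approach suppresses activity about as much as IPA-3 and reproduces the death, you can attribute the killing to PAK.

You can make the figure now from the data you have, with PIR3.5 as its negative control.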